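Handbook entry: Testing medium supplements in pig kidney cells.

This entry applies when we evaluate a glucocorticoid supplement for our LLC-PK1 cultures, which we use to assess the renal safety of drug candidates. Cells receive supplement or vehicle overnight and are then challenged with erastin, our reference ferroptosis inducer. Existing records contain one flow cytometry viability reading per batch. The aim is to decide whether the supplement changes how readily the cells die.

1. Seed enough wells for several harvests, spanning death onset to extensive control death, with identical pretreatment. This step matters most. Dexamethasone can increase early death yet leave more survivors later, apparently because ferritin induction and reduced labile iron come to outweigh glutathione loss. One reading can therefore give either verdict.

2. Score cells negative for both annexin V and 7-AAD as alive. In every replicate at every harvest, divide the live fraction with supplement plus erastin by that with vehicle plus erastin. This ratio shows sensitization below 1 and protection above 1.

3. Test for a treatment-by-time interaction and inspect the direction at each harvest. Reversal requires effects on both sides of 1, since a closing gap can also produce an interaction. Avoid relying on curve areas or half-maximal times, which can hide opposing phases.

4. Verify late protection with LDH release and C11-BODIPY oxidation, and include ferrostatin-1 and deferoxamine rescues to identify the death as ferroptotic. Investigate any decline in cumulative death, because it suggests lost cells or regrowth.

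5. Assay glutathione, ferritin heavy chain and labile iron in both phases, with supplement-only controls. For iron, apply 1 µM FerroOrange in serum-free medium for 30 minutes and read at once without washing. Ferritin alone is insufficient because it can already be high while cells are sensitized.

6. Repeat with other inducer classes and record exposure lengths. Protection may extend to sorafenib and FINO2 without appearing with RSL3 or FIN56, so a negative GPX4 inhibitor test cannot clear the supplement.

7. Run a dose series and a glucocorticoid receptor knockdown to establish receptor dependence. Add ferritin knockdown or iron repletion, because the link to iron is only correlative.

8. Record the verdict with its times. Reversal is known from a single human line, and only your time course can show whether pig cells share it.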